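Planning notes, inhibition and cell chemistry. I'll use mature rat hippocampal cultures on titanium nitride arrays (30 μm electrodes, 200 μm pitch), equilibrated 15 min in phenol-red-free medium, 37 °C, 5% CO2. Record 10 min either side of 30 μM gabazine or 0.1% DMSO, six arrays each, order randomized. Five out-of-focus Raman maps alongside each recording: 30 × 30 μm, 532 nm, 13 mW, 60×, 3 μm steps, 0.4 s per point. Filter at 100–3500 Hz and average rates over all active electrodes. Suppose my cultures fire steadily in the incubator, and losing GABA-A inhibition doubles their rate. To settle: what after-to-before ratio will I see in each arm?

The spikes originate in a network that has just been moved and placed in recording medium, which can temporarily alter firing. Fifteen minutes of equilibration, with temperature and CO2 maintained throughout, should remove much of that disturbance. Residual drift is probably small beside a doubling, and the vehicle arm measures it.

At the electrodes, titanium nitride absorbs green light, so illumination could cause local heating or transients that pass the filter as false spikes. Five maps occupy roughly 200 to 240 seconds of each 600-second recording. However, each field covers at most one electrode at this pitch, and exposure is matched before and after. Reducing a ratio of 2 to 1.5 would require false counts equal to the entire array's baseline count, which is unlikely and would be conspicuously locked to scanning.

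During counting, overlapping spikes within gabazine-induced bursts can be lost. A 10% loss would give 1.8, trimming the effect without concealing it. The same electrodes should enter both averages.

The expected after-to-before ratio is therefore about 2 with gabazine, perhaps slightly less, and about 1 with DMSO.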